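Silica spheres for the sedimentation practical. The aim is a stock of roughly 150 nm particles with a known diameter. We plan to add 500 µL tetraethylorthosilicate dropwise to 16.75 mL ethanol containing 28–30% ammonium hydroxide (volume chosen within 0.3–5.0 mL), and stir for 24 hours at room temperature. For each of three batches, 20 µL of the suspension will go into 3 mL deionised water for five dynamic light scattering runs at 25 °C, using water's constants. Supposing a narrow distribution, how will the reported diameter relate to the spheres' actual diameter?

The reported diameter should be close to the spheres' actual diameter. Light scattering measures diffusion, so it gives a hydrodynamic size that includes solvent moving with the particle. To matter on a 150 nm sphere, that layer would need to be over ten nanometres thick, whereas hydration and double-layer drag on bare silica add roughly a few nanometres. Intensity weighting adds little for a narrow distribution, and the 150-fold dilution leaves under 1% ethanol, making water's viscosity correct to within about 2–3%. The straightforward reading therefore holds, with the result probably a few percent high. Each batch can be labelled with its five-run mean hydrodynamic diameter and used for the practical.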